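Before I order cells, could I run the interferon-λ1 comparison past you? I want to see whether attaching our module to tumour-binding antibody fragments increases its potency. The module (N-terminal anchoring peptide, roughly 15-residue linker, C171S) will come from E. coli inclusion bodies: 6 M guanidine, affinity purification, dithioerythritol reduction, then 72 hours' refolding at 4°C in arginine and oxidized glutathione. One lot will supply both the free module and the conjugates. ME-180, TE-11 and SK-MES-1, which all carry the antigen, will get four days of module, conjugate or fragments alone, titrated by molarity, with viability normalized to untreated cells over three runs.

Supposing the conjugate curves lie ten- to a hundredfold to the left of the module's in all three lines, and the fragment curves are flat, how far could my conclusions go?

The first consideration is whether the free module is a fair baseline. The anchoring peptide, C171S substitution or refolding could each reduce its activity. However, the same modified protein from the same lot goes into the conjugates, so an intrinsic defect appears on both sides and largely cancels. The substitution removes a spare cysteine, which should help folding, and the linker separates the peptide from the cytokine.

Cancellation could fail if conjugation and subsequent purification selected well-folded molecules from a partly misfolded or aggregated lot. To explain the whole shift, though, only about 1 to 10% of the free module could be active, and conjugation would have to recover that fraction almost exclusively. Assembly selects for an accessible anchoring peptide, which is only loosely related to cytokine folding. A difference of perhaps twofold is plausible, but ten- to a hundredfold is unlikely for a soluble, largely monomeric preparation. A size-exclusion trace and a parallel titration of commercial interferon-λ1 would confirm the baseline.

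The conjugate also differs in size and possibly in stability over four days. Protection from degradation or adsorption could contribute, but it would again require loss of most of the free module. Tethering to an abundant surface antigen, which raises the local concentration beside the interferon receptor, readily produces shifts of this size. Flat fragment curves make a separate growth effect of the antibody unlikely.

The result would therefore support the conclusion that attachment to these fragments increases the module's potency ten- to a hundredfold in viability assays on three antigen-positive lines, with targeting the likeliest explanation. The cells are worth ordering. To claim antigen dependence outright, add competition with excess fragment or a non-binding conjugate, either of which should move the curve back towards the module's. Superiority over native interferon-λ1 needs the commercial comparator, and selectivity or benefit in animals needs separate experiments.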